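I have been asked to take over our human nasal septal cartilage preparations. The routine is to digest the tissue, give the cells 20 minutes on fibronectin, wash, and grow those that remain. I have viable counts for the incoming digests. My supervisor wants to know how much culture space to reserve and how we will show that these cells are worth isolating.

My first instinct is to budget for a rare population, but that would leave me badly short. Fibronectin catches about half of fresh septal cells, well beyond articular rates or progenitor estimates. I will multiply viable input by 0.55 for the likely yield, and reserve area using 0.70 times input divided by seeding density.

Such a broad catch may be quite ordinary. High CD44 and CD90 after passage would tell me little, since culture raises them in unattached and unsorted cells as well. Overall growth should also be similar, and attached cells have no demonstrated matrix advantage over the whole digest.

So I must save the washes and some starting suspension. At matched passage, I will compare all three populations for three-dimensional matrix, collagens I and II, and bone, fat and cartilage differentiation. Collagen expression and the multipotency of unattached cells are both unsettled.

Experience varies among labs, so I will check yields and function over several donors. Unless selection helps here, I will recommend unsorted cells.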